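A few microlitres of DNA, held under oil at 68 °C, begin a subtractive hybridization, which enriches sequences that distinguish two samples. Prolonging this first annealing improves enrichment but depletes the single strands needed for a second, and may leave no library at all. In general, intensifying an early stage can deprive a later one of something essential.

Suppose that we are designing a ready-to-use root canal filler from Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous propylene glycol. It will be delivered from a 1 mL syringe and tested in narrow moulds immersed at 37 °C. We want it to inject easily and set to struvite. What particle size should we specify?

Here too a preparatory stage can be overdone, gaining reactivity while cutting off a later supply. Milling corresponds to the first annealing, and incoming water to the remaining strands. The finest grade might therefore leave too little water for struvite, a hexahydrate, and favour the monohydrate dittmarite. The resemblance is only one of pattern: a crowding agent rescues the hybridization, whereas the paste needs a different powder.

In glycerol, finer Mg3(PO4)2 gives no extra conversion and can replace nearly all the struvite with dittmarite, probably by choking water entry, even in small pieces. Propylene glycol may behave similarly, but needs checking. Specify about 13 µm, substituting one quarter 3–4 µm powder if injection is difficult. Compare coarse, blended and fine pastes at a fixed powder-to-liquid ratio, recording syringe force and phase composition at three and seven days. Adopt the coarsest mixture that handles acceptably.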